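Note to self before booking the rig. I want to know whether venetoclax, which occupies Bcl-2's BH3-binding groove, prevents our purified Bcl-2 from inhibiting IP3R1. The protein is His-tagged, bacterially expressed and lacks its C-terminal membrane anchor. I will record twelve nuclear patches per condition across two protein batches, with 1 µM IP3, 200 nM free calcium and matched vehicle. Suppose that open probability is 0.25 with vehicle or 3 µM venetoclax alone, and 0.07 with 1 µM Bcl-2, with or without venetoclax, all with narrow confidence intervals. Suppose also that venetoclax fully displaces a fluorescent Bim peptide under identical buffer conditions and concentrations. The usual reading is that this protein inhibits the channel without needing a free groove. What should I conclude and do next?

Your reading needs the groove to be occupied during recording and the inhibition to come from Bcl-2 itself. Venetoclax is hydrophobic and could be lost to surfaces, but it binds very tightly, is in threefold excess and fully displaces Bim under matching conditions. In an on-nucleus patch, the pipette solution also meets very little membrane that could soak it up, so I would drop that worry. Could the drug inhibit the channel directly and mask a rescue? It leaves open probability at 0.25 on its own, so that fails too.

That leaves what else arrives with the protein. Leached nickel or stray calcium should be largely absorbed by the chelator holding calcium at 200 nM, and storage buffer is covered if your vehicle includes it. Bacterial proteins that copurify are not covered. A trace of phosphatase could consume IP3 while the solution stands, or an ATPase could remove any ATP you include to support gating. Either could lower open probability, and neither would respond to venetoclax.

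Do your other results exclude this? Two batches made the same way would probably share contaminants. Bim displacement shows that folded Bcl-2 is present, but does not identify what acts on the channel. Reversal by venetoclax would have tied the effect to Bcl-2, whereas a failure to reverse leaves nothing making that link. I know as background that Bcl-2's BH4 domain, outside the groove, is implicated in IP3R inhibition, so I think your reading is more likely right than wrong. The consistency of the effect also counts for something. A trace enzyme consuming IP3 or ATP should do more the longer the solution stands, and its amount would probably vary between preparations even if both contained it. I would expect scattered values, whereas you get 0.07 with narrow intervals over twelve patches and two batches, with or without drug. That is not formal exclusion, but nothing you describe points to an impurity, and I would not add recording conditions for one. Making up pipette solutions fresh is enough of a precaution.

The missing anchor is no reason to wait either. It would matter if the protein had failed to inhibit, because you could not tell whether truncation had removed its activity. Here the anchorless protein lowers opening by about 70 percent, so there is a large effect for venetoclax to reverse, and it reverses none that you can detect.

Book the rig and go ahead as planned. With those results, conclude that this purified Bcl-2 inhibits IP3R1 without needing a free BH3-binding groove, keeping the claim to this construct and these conditions. Then map the surface that does the work, with mutations in the BH4 domain as the natural first test.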